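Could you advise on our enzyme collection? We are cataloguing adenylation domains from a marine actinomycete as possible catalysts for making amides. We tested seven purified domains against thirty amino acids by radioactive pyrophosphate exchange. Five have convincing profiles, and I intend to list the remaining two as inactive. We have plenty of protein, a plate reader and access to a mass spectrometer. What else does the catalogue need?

Exchange puts label into ATP only when adenylation runs in reverse. A domain that activates its substrate almost irreversibly can give background counts and still be a useful catalyst. Before listing those two as inactive, test them by hydroxylamine trapping, which turns the forward product into a hydroxamate that gives a colour with iron. Evidence for this blind spot is limited and comes from fungal work, so let the assay decide whether it applies to yours.

1. Give both silent domains all thirty substrates again. The other five need no trapping.
2. Make each reaction 300 µL, with 75 mM Tris, 150 mM hydroxylamine, 15 mM MgCl₂, 10 mM ATP, 5 mM amino acid and 10 µM enzyme, everything at pH 8. Include an enzyme-free blank for each substrate and a control lacking amino acid for each domain.
3. After 16 hours at 30 °C, add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Centrifuge and measure the supernatant at 540 nm.
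4. Subtract the blanks. Any substrate that is itself a hydroxamate binds iron, so examine it by mass spectrometry instead.
5. Score each domain separately as 100 × net signal / highest net signal. Provisionally enter the leader if it clearly beats the control, and separate near ties by initial rates.
6. Verify the entry by incubating a construct that includes the cognate phosphopantetheinylated thiolation domain with magnesium and about two equivalents each of substrate and ATP. Its intact mass should rise by the amino acid mass minus 18.01 Da. Keep the substrate scarce, because some domains add several residues when given more, obscuring that shift.

Report the scores as rankings, since endpoints do not measure catalytic efficiency. For a domain negative in both assays, consider an absent substrate, misfolding or badly placed boundaries.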